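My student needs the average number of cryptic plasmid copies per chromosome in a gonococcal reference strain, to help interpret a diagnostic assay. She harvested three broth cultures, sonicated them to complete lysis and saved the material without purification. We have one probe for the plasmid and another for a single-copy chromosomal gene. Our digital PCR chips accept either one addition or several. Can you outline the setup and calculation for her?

She can use a single addition of sample premixed with PCR reagents. Separate additions are useful when the result depends on gonococci arriving in the wells intact, since the reagents can rupture them beforehand. Her cultures are already fully lysed, and her ratio actually requires plasmids and chromosomes to disperse independently.

Have her dilute each lysate, combine it with both assays and master mix at 1x, fill the chip, add oil and cycle as usual. A reaction without template should accompany the run. She should choose a dilution that leaves ample plasmid-negative wells while still giving a useful number of chromosome-positive ones.

If qP and qC are the fractions of wells negative for plasmid and chromosome, the copy ratio is ln(qP)/ln(qC). Should the plasmid saturate the chip, she can measure the targets at different dilutions and multiply each −ln(q) by its dilution factor before dividing.

Crude lysate can inhibit amplification, so she should confirm that the ratio holds at a second dilution. She can then report the mean and spread across the three cultures.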